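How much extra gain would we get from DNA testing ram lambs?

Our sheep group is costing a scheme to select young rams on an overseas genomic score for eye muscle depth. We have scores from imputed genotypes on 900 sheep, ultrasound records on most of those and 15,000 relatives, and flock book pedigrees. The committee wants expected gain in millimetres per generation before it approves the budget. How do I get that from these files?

Best answer: Selecting only rams gives roughly ½ × i × r × σa per generation, where i is selection intensity, σa is the trait's genetic standard deviation and r is accuracy. Your budget hinges on r.

Estimate it as the genetic correlation between score and depth in a two-trait pedigree REML model, excluding training animals. Fit a mean for the score and your usual fixed effects for depth. Above all, estimate both residual variances and, since sheep have both records, the residual covariance.

It is tempting to give a DNA score no residual, but imputation and flock book mistakes can pull its heritability well below one. At 0.5, that shortcut should understate r by about 30%, while omitting a positive residual covariance should overstate it. Those expectations come from theory, so run the constrained version for comparison.

Show the committee the score's heritability and a range of gains reflecting the standard error of r. If heritability is low, check samples, parents and imputation first, because ranking lambs on noisy scores will deliver less than this formula promises.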